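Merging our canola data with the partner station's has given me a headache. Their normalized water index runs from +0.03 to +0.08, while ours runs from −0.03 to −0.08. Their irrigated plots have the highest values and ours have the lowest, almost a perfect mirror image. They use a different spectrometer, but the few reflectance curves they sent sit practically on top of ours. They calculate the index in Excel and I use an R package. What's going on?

Almost certainly, the two calculations subtract the bands in opposite order. The usual normalized water index is (R970 − R900)/(R970 + R900). Water absorbs at 970 nm, so a green canopy gives negative values, and wetter plots are more negative. That matches yours. Their spreadsheet probably uses (R900 − R970)/(R900 + R970), which carries the same information with the opposite sign. The overlapping curves suggest both spectrometers are fine.

To confirm, run one of their curves through your R code and compare it with their Excel value for that same scan. You should get the same magnitude with the sign reversed. Ask for the actual cell formula too, and check which columns it points to, since swapped references would do the same thing.

If that checks out, multiply their values by −1 and merge, keeping the original column and a station identifier. If the magnitudes differ slightly, compare the wavelengths and band averaging, because versions of the index use 850, 880 or 920 nm as the reference. In that case, ask for all their spectra and calculate everything with one script. Either way, put the formula in the merged file's metadata so nobody flips the sign again next season.

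If you later want to interpret small differences between stations, first scan the same plots simultaneously with both spectrometers and correct any offset, since different optics can shift this index despite white referencing. Comparisons within a station don't need this.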